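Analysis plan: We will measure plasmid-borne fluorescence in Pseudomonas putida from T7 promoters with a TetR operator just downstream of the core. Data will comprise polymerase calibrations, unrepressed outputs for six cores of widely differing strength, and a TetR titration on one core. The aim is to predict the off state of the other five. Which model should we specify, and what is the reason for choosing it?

We will fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor and drive x is polymerase level divided by the core's activation constant. In E. coli, saturating repressor leaves operator-dependent T7 transcription that grows with drive, so competitive binding alone overestimates repression. The mechanism is unknown: polymerase might reach newly replicated DNA first, or occasionally initiate despite bound repressor. P. putida needs checking, so we will fit δ if the plateau exceeds a no-polymerase control. We will reuse it if it predicts a very different core's floor, and otherwise measure each construct.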